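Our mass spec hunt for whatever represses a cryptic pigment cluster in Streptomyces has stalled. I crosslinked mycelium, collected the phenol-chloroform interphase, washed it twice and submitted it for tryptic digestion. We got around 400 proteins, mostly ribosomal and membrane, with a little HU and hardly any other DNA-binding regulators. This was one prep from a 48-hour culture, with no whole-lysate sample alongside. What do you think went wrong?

Most likely the prep worked, but it can't single out your repressor. Denatured protein collects at the interphase whether or not it is bound to DNA, so ribosomal and membrane proteins swamp scarce regulators. Even a clean prep samples the whole chromosome, and without a lysate comparison you can't judge enrichment.

I'd switch to DNA affinity capture. Put biotinylated 200 to 400 bp promoter fragments on streptavidin beads, starting with the promoter of the cluster's activator if it has one. Incubate with a few milligrams of uncrosslinked lysate plus competitor such as poly(dI-dC), wash at 100 to 150 mM salt and digest on the beads. Run three biological replicates against an unrelated fragment of similar GC content, with whole lysate alongside.

First, check by RT-qPCR at roughly 24, 48 and 72 hours that the cluster really is untranscribed, and harvest accordingly. Look for regulators encoded within it, and consider Lsr2, which silences many Streptomyces clusters. A deletion or CRISPRi knockdown could answer this faster than proteomics. Confirm hits by gel shift and complementation.

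If the pulldown finds nothing, use the colour to screen transposon mutants. Also try overexpressing the cluster's activator from ermE*, since many cryptic clusters simply lack activation and have no repressor to find.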